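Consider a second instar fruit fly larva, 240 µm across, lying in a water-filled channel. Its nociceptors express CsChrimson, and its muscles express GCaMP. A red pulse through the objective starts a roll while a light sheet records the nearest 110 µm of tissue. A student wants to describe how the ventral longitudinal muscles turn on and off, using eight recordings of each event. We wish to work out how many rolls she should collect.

Muscles contract entering the bend and relax leaving it on the opposite side, so a half-depth section shows one phase. Random sampling would require about 8/0.5 = 16 rolls.

However, larvae roll toward nociceptive input, which is presumably strongest nearest the objective. Roughly 80% of views therefore show contraction. With relaxing fraction p, obtaining n relaxing views takes about N = n/p rolls. Taking p ≈ 1/6 gives 48.

That fraction comes from one preparation, so she should tally her own. Alternatively, activating the downstream Goro command neurons can provide both views.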